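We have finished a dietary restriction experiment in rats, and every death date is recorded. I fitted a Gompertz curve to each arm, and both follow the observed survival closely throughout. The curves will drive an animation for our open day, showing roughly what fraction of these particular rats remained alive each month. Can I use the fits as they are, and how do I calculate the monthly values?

Your animation uses only the fitted survival of the rats you actually followed, so go ahead. Gompertz fits become risky when their baseline and slope are used to declare how a diet acts in general, because that division may change in another cohort. You are making no such inference, and parameter pairs that trace the same curve give the same animation.

For each arm, calculate S(t) = exp[−(a/b)(exp(bt) − 1)] at monthly steps, keeping the fit's time origin and units. Stop at the last observed death, and label the curves as smoothed.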